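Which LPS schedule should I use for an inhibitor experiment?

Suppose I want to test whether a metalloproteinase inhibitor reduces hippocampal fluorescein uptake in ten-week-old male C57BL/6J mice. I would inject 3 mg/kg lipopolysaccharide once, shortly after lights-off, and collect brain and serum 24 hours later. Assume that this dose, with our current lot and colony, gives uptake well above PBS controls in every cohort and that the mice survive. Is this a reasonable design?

Brain fluorescein data are useful only when the LPS challenge is strong enough to cause measurable leak and mild enough for the mice to survive. In C57BL/6 mice, a lone evening injection sometimes cannot meet both conditions, giving a faint signal at 3 mg/kg and deaths at 5 mg/kg. That is when you would try 2 mg/kg on each of two evenings, checking it against one injection locally because labs do not all see the same thing.

You specify that one injection gives reproducible, survivable leak with the very lot and colony you will use. That settles the choice. Changing schedules would add handling and use up animals to establish a model you already have.

Randomize mice to four groups, crossing LPS or PBS with inhibitor or its vehicle, and spread the groups evenly over collection days. Express uptake as fluorescein per gram of hippocampus over fluorescein per microliter of serum, and test whether the inhibitor shrinks the difference between LPS and PBS. Go ahead with your single 3 mg/kg injection.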